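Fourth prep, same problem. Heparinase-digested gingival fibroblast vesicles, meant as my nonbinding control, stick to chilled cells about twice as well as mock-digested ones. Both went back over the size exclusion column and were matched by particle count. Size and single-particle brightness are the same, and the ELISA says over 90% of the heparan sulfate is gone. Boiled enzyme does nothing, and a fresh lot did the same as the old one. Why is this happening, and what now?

My best bet is that the increase is real. Between fibroblast vesicles and fibroblasts, heparan sulfate on either surface can restrain binding, possibly by charge repulsion or by covering adhesion proteins. It aids attachment in other systems, so confirm its role with your cells. Your checks make dose, brightness and a bad lot unlikely, so I'd retire this as a nonbinding control.

Next, test both vesicle preparations on mock-treated and heparinase-treated cells, digesting at 37°C and washing before chilling. Confirm removal by staining, and set gain on digested samples, leaving room for about five times the mock signal. A rise on treated cells supports a barrier on that side too. If treating the cells instead removes the extra binding, digestion may have freed vesicle ligands such as fibronectin to bind cellular heparan sulfate. Competition with 10 to 100 µg/mL heparin can't settle this, since heparin is more sulfated and can block binding either way.

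If the increase survives, try an RGD peptide or a β1 integrin blocking antibody to test for unmasked adhesion. If neither helps, reduced repulsion becomes likelier, and a less negative zeta potential would fit.

Active enzyme riding along on the vesicles is less likely in the cold, but boiling doesn't exclude it. Staining recipient cells for digestion stubs with the 3G10 antibody can check this, provided you look away from bound vesicles, which carry stubs themselves.

For your new control, use whichever treatment brings mock vesicle binding near background. Failing that, try protease-shaved vesicles, repurified and checked for count and brightness, alongside a dye-only sample.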